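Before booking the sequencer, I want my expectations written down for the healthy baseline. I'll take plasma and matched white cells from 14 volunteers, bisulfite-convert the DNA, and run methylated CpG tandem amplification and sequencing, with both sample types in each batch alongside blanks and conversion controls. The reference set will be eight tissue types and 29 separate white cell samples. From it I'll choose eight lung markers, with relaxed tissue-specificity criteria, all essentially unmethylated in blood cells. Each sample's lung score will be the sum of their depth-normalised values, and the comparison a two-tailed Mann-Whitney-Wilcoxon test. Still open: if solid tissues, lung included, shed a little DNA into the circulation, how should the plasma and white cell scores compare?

The markers are chosen to be essentially unmethylated in blood cells, so white cell DNA should give only the background from rare methylation and incomplete conversion. Most plasma DNA also comes from blood cells and will share that background, but any DNA shed by tissues methylated at these sites adds to it. The extra signal should be small, because lung supplies only a minor fraction of healthy plasma DNA.

Could one aberrant marker produce the difference in the sum? It would have to read high specifically in plasma across many volunteers. A locus that is leaky in blood cells should be excluded by the 29 reference samples and would appear in the matched white cells anyway. A conversion or batch problem would affect both sample types, and a spike in one person has little leverage in a rank test. With real shedding, all eight markers push in the same direction, even if unequally, so this doesn't alter my expectation.

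Individual markers will often read zero at such low abundance, which is why summing helps. Given the relaxed specificity, the sum may include DNA from other solid tissues, which would also raise the plasma score.

I expect white cell scores near zero and plasma scores that are low but higher overall, possibly with some overlap. The two-tailed test should detect that shift if the shed DNA appreciably exceeds background.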